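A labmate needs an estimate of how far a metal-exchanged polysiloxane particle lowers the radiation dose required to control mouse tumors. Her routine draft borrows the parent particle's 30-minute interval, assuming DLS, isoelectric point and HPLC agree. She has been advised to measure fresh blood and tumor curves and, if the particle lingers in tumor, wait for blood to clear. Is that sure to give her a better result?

No. The measurement reveals altered kinetics whatever their cause, but whether waiting outperforms earlier irradiation is unsettled. Her draft still needs changing, since such particles can match on all three tests yet circulate longer and occupy mouse tumors for a day instead of hours. Her estimate depends on where the metal is during exposure.

She should dose both particles equally and measure blood and tumor metal by ICP-MS at 1, 4 and 24 hours and 7 days, using three mice per particle per time. For a retained derivative, she should run the radiation series once blood is clear and tumor still high, starting from 24 hours.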